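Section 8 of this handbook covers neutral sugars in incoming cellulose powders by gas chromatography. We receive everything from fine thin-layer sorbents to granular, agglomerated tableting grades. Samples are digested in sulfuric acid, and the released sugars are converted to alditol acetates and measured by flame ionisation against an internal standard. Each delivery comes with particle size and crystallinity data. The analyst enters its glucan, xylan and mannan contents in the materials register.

1. Ball-mill coarse or agglomerated powders, whatever their crystallinity, and dry them. The customary hour in acid can leave these partly solid, and undissolved cellulose never reaches the chromatograph.
2. Weigh three portions of about 5 mg accurately, and wet each completely with 50 µL of 72% (w/w) sulfuric acid.
3. Allow these grades four hours at room temperature, mixing occasionally. Expect more glucose with little loss of xylose or mannose. Warmer conditions may be less forgiving.
4. Add 1.45 mL of water carefully and autoclave at 121 °C for an hour, including sugar standards to measure losses.
5. Centrifuge and inspect for residue before derivatising the supernatant, because the internal standard cannot correct for undissolved material.
6. Multiply recovery-corrected sugar masses by 0.90 for hexoses or 0.88 for pentoses, and express them as percentages of dry sample mass. They should total nearly 100. Normalised peak areas conceal missing glucan, so record any deficit.
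7. Run new products at both one and four hours beside an easily digested cellulose, since support for four hours is limited. Extra glucose with stable minor sugars favours the longer time, while declining xylose indicates degradation.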